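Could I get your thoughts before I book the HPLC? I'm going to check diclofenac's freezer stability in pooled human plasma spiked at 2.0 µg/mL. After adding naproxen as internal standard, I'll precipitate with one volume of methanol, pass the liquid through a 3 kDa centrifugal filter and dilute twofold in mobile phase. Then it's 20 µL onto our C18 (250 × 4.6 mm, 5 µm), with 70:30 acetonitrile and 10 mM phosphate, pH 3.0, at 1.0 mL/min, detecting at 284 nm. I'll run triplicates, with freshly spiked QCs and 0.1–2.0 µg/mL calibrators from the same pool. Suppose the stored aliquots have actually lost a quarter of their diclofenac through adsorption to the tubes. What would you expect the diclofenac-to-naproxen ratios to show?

My first thought is that diclofenac is over 99% protein-bound, so a 3 kDa filter could hold it back. But the methanol comes first, and at 50% it should release much of the drug even if precipitation is incomplete. Any remaining fractional loss is shared by the same-pool QCs and calibrators, so it should cancel.

Is there enough signal? Fourfold dilution gives 0.5 µg/mL, or 10 ng injected, falling to 7.5 ng after storage. I estimate peaks of roughly 1–2 mAU, enough to see a 25% difference, although the lowest calibrator may be marginal.

Could the extraction undo the loss? Methanol added directly to the storage tube could recover drug from its walls, so I'd pipette the thawed plasma into a fresh tube first. Naproxen is added after storage and so won't compensate for the missing diclofenac.

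With that ordinary transfer, I'd expect the stored ratios to be about 75% of those for fresh 2.0 µg/mL QCs, reading back as about 1.5 µg/mL, with naproxen peaks essentially unchanged. I'd book the HPLC. The ratios will reveal the loss, though they won't by themselves distinguish adsorption from degradation.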